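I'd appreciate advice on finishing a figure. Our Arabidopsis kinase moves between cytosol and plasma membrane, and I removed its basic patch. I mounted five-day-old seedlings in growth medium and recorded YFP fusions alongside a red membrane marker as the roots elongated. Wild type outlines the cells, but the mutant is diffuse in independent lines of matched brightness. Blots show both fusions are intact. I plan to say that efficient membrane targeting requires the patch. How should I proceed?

Your reading is sound, and you can finish with the recordings you have.

A diffuse pattern is doubtful when it follows fixation or permeabilization, which can dislodge bound protein. Those treatments can also empty the cytosol and flatter a defective mutant, even while others look dispersed. Your roots were alive and elongating, so both pools were in place and neither error applies.

1. Choose unsaturated images of the same cell type and root zone, covering about 20–30 cells per construct across your lines.
2. Trace the membrane from the red channel with one consistent rule.
3. Remove background, then express summed membrane YFP as a percentage of each cell's total.
4. Plot mutant beside wild type, grouped by line, and state your conclusion with the size of the drop.

Keep the word "efficient," because diffuse fluorescence can conceal some residual binding. If you later add immunostaining, check it against these recordings, since fixation distorts some proteins and spares others. The present figure needs no such extra experiment.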